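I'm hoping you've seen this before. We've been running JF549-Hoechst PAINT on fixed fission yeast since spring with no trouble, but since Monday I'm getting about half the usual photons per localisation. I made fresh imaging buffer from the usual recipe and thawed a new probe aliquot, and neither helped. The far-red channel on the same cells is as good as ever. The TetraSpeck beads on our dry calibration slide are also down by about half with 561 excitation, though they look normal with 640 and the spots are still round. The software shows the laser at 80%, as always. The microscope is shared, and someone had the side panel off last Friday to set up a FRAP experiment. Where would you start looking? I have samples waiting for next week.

Start with the 561 nm excitation path. The dim beads clear your sample and buffer, and normal far-red signal argues against the objective or camera. Most likely the FRAP setup left a beamsplitter or attenuator in, or nudged the fibre coupling. The 80% is only a setting.

Ask Friday's user what they moved, then measure 561 and 640 power at the objective with the beam upright, against any earlier readings. If 561 is low, have the facility manager check those parts, then the laser itself. If it is normal, check the emission filter, dichroic, beam expansion and TIRF angle.

If it isn't fixed by next week, raise the power or lengthen the exposure, or use JF646-Hoechst if far-red is free. Keep fixed samples at 4 °C meanwhile.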